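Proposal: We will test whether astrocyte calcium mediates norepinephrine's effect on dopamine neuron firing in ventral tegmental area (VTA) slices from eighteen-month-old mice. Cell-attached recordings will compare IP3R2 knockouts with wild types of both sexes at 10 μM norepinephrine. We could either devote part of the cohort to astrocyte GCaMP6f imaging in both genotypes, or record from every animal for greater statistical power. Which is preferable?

Review: The second design lets a genotype stand in for a measurement. Losing a gene means losing a function only where nothing else can perform it, and the available substitutes differ among tissues. When some function survives, its downstream effects may survive too.

Here the function is calcium release from astrocyte stores. Deleting IP3R2 largely silences somata elsewhere, but in young adult VTA around 90% can still answer norepinephrine, probably using other IP3 receptors. Should old mice do likewise, an unchanged firing effect would lead you to dismiss astrocytes that were still signalling. This is a suspicion, as the evidence comes from a single lab and doesn't cover aged animals.

I would therefore pay for the imaging, and start with wild types. Although 10 μM can activate almost all their somata, other preparations give no clear response at four times that dose, and nobody knows why. If yours give none, test hippocampal astrocytes before going further.

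If they do respond, give both genotypes three-minute applications in TTX. Using a pre-drug baseline, compare peak ΔF/F0, integrated signal and time course during the first minute of the response. Look particularly for a maintained knockout rise reaching about a third of the wild-type oscillations. If it is present, describe the knockout as a partial reduction, and test mediation more directly by astrocyte-specific receptor knockdown.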